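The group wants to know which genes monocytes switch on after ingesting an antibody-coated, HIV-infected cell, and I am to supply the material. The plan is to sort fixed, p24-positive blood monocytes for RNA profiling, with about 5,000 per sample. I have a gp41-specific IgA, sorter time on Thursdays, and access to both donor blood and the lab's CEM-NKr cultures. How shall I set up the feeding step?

Everything downstream depends on one cell physically containing another. It is tempting to pick whichever target is easiest to grow, but a phagocyte has only so much membrane, and coating something with antibody doesn't make it fit. CEM cells are larger than my monocytes. If they aren't ingested, the sort gate will hold mostly background, perhaps monocytes carrying virions or debris, and we would describe their RNA as the response to eating a cell.

That is a real possibility, since infected CEM-NKr cells can give no measurable antibody-dependent uptake by primary monocytes. Size is probably to blame, though it hasn't been isolated as the cause. Other labs have had mixed outcomes, so I will try both targets side by side before using any sorter time.

My default will be primary CD4+ T cells, which are smaller and work with only 10–40% infected. I will activate them with phytohemagglutinin for 48 hours and use them three to four days after infection. After coating them with 0.5 µg/mL IgA for 30 minutes, I will add three monocytes per target for three hours. I will exclude surface CD3-positive events, image some positives for whole ingested cells, and scale up from the pilot's yield above the isotype control.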